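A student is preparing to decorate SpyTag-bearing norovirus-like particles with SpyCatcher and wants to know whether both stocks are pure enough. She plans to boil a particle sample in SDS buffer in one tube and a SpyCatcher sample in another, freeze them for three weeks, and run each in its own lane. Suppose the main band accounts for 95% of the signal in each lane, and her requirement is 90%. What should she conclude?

**Question 1. When does keeping boiled samples distort a gel of these proteins?**

It does so when SpyCatcher and the tagged particles share a tube. Experience at the bench, as opposed to published data, shows that long storage of such a denatured mixture makes coupling look more efficient than it was. Conjugate that forms after boiling gives the same shifted band as conjugate from the intended reaction.

**Question 2. Does that apply to her three weeks of freezing?**

No, it does not. Each tube contains only one partner, and the two are loaded in different lanes. Whatever allows coupling to occur after boiling, the bond still needs both a Tag and a Catcher, and neither tube holds the pair.

**Question 3. How should she run and read the gel?**

She should thaw and load the samples as planned, then divide the main band's signal by the total protein signal in its lane. At 95%, both stocks meet her requirement, and she can use them for the coupling reaction.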